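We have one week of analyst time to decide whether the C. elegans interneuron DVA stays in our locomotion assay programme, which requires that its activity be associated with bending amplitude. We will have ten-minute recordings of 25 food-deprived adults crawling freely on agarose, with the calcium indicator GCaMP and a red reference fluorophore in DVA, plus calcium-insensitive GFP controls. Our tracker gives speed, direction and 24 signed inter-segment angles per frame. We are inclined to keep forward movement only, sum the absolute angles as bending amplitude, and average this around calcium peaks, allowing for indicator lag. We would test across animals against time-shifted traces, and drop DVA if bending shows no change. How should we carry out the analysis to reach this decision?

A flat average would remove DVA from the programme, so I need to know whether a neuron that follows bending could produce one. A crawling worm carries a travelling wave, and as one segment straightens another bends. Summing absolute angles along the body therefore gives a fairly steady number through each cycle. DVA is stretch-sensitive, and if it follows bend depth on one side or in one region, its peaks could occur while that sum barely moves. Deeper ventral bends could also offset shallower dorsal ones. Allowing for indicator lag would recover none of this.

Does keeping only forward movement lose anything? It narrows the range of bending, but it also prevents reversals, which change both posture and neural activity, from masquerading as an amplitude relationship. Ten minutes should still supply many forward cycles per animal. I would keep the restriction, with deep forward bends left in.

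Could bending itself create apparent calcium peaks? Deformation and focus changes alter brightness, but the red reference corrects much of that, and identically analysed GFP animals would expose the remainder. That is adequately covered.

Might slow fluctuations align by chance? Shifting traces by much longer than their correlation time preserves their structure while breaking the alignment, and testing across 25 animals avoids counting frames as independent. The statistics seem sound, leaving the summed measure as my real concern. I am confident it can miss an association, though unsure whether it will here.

What else does that sum merge? A worm moving forward both undulates and steers, so a shift from one kind of bending to the other could leave the total unchanged. Geometry only makes this possible. That the two amplitudes really tend to move oppositely is an empirical matter, which the recording plan could not tell us, and the neural evidence is slim. Signed averages could also miss it if turns favour neither side.

Principal component analysis of the pooled angles can separate them. The first two components reconstruct the regular wave, and the residual represents turning. Summing absolute angles within each gives two amplitudes.

Spend the week averaging both amplitudes around calcium peaks during forward movement, with your time shifts and GFP controls. Confirm that the reconstruction shows travelling waves, and check signed regional bends for a one-sided response. Keep DVA if an amplitude effect survives correction for multiple tests, and drop it only if useful effects are excluded. I am confident this is safer, although both modes may prove flat.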